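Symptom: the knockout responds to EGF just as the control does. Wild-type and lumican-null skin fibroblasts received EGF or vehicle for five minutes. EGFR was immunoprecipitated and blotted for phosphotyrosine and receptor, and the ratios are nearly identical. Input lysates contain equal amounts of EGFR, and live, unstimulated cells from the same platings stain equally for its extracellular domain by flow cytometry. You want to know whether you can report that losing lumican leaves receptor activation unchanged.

Likely explanation: the two lines really do respond similarly under these conditions.

Matching ratios can mislead when loss of a matrix protein moves receptor between the plasma membrane and the cell interior. Added ligand reaches only the exposed receptors, while immunoprecipitation collects both pools, so a smaller surface pool responding more strongly can look normal. Here, intact cells stain equally and the totals match. The surface fraction is therefore the same, and correcting for it would amount to dividing by one.

Action: finish the usual analysis.

1. Confirm that the bands are within the linear range of detection.
2. Divide phosphotyrosine by precipitated EGFR in each lane.
3. Subtract the matching vehicle ratio.
4. Express the knockout relative to wild type within each experiment, then average across experiments and give a confidence interval.

Report that you detected no difference in EGFR activation at this dose and time, and include the flow cytometry as support. You do not need an additional labeling experiment to interpret these blots.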